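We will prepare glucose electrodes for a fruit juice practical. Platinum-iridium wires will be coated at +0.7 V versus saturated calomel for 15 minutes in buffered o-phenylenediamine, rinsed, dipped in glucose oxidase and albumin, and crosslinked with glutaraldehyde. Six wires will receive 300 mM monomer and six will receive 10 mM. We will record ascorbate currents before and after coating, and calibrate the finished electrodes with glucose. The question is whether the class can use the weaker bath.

The usual approach is to accept the lowest monomer concentration that still blocks ascorbate. Its flaw appears when the enzyme is trapped in the growing polymer, because a dilute bath can then give a tight film with very little active enzyme. Laboratories disagree about that effect, so anyone entrapping enzyme should check glucose responses against concentrated controls.

Our enzyme is crosslinked onto a finished film. Its loading does not rely on capture during polymerization, so we will use the usual approach.

For each wire, we will divide the coated current by the bare current at 1 mM ascorbate. We expect a few tenths of a percent or less. We will repeat the measurement at lower concentrations, since the response is nonlinear, and report each group's mean and spread.

The routine glucose calibration will confirm that the finished electrodes cover the range of the diluted juices and that crosslinking has worked. If the 10 mM films block comparably and the electrodes calibrate normally, the class will use 10 mM.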